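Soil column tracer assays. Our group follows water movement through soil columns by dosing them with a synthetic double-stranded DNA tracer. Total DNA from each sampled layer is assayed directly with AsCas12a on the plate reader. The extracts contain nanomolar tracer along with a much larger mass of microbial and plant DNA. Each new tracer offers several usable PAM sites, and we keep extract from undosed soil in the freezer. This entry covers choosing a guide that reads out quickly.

1. Write out each guide's seed, meaning its first eight spacer bases beside the PAM. Soil DNA stalls the enzyme wherever a PAM adjoins a seed match.
2. Shortlist seeds with around five or more A or G bases, then favor those lowest in GC. These usually lose the least speed. This is the main design decision, because equally common decoy sites can slow one guide severalfold more than another.
3. Set aside seeds dominated by C and U, especially U. They tend to suffer most, so low GC should come from adenine.
4. Check any available soil sequence data for matches in abundant repeats. Decoy numbers contribute, but cannot rank guides alone.
5. Assay the shortlist in triplicate, with and without undosed extract at working strength. The composition rules are thinly supported and untested in compositionally biased genomes.
6. Subtract tracer-free controls, measure the time to half plateau, and record r = (half-time with extract) / (half-time without). Values near one indicate robustness.
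7. Stock the guide with the shortest half-time in extract, because the leader in buffer can fall behind.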